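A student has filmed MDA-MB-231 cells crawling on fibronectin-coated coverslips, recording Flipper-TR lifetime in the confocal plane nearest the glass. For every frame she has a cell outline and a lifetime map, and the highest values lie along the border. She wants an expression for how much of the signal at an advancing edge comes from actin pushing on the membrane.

Subtracting interior from edge lifetime overstates protrusive tension, because it also compares adhered with free membrane. At distance d from the outline, approximately:

τ(d) = τ_adhered + f(d) × 0.25 ns + A(d).

Here f is the signal fraction from free, upward-curving membrane, and A is actin's contribution. Since f vanishes within 1–2 µm, even still edges have a rim. Arresting actin removes A but preserves that rim, so for shape-matched cells:

A(d) ≈ τ_untreated(d) − τ_arrested(d).

Calculate this out to at least 10 µm. Protrusion-driven tension appears as a roughly linear decline continuing beyond the rim.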